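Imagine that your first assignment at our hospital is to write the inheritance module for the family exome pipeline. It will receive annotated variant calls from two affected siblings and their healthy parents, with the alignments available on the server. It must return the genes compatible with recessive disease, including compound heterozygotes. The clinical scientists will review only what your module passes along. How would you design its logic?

Most of you would demand one call in the mother and another in the father. But pipelines can miss a parent's allele, perhaps where it borders a homopolymer, and your code would then throw away the diagnosis with both variants correctly called in the children. ATG12 has been missed this way.

So write two stages. The first reads only the siblings and returns genes with two or more shared heterozygous variants at frequencies below 0.01, including splice regions and genes without disease annotations. The second labels parental origin. When neither parent has a call, it keeps the pair and links to their reads, where a reviewer may spot the allele. Candidates then go for Sanger segregation, plus RNA testing if splicing is in question.

Does our caller make such misses? Find out with an old family, by inspecting parental reads at convincing rare variants called only in the siblings. A clear carrier means that hard parental filters must go from our existing workflows too. Either way, make your module run the siblings-only stage before it can report a negative.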